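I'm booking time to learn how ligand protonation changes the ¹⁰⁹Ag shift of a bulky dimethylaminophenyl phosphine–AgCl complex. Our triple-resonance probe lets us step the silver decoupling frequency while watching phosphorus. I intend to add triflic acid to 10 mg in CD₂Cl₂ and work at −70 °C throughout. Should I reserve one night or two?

Silver's notoriously weak signal needn't lengthen the booking, as you are detecting through phosphorus. But an indirect measurement needs the connecting bond to survive, and yours is a labile one. Such bonds tend to be lost when one partner can crystallise out while the reagent ties up the other. Even cold, triflic acid converts your complex into AgCl and phosphonium salt, so you could sweep for both nights with no splitting to collapse. HBF₄ is untried but probably no better.

Book a short daytime trial with HCl instead. Its chloride seems to keep silver attached, in what is best assigned as an ammonium/P–AgCl₂⁻ zwitterion, so any shift change will probably reflect chloride binding too. Add one equivalent of 4 M HCl in dioxane, 0.25 µL per µmol, over dry ice and load at −70 °C. The phosphorus signal may be shapeless there, so warm to −60 °C, then at most −50 °C, beyond which it decomposes. Once the doublet resolves, time one spectrum and size your booking for a sweep around 900 ppm.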